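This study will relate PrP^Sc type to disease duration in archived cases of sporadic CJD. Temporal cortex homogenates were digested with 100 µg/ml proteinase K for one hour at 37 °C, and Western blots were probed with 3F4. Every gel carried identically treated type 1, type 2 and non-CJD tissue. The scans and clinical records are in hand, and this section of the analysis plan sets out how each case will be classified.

The bands on these scans arise because proteinase K removes normal PrP and trims PrP^Sc to a resistant core. The two types are cut at different positions, leaving an unglycosylated fragment of about 21 kDa for type 1 and 19 kDa for type 2.

That correspondence can fail when 1E4 is used after mild digestion, around 5–10 µg/ml. Type 1 and largely protease-sensitive abnormal PrP can then both show 19 kDa, and an enzyme series is needed to learn which band lasts above 25 µg/ml. Our blots were made with 3F4 after 100 µg/ml, conditions for which that artifact has not been shown. We will therefore read the existing scans conventionally, without additional titration.

1. We will accept a gel if its type 1 control runs at 21 kDa, its type 2 control runs at 19 kDa and its digested non-CJD lane is empty. Samples on a failed gel will be rerun.
2. A reader who has not seen the clinical records will locate the unglycosylated band, the lowest of the three main bands, in each lane.
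3. That band will be compared with the controls on the same gel, since migration varies between runs. A 21 kDa band will be scored as type 1, and a 19 kDa band as type 2.
4. Lanes showing both bands clearly will be recorded as suspected mixtures and analyzed separately.
5. Faint, distorted or empty lanes will be repeated. Cases still lacking a readable band will remain unclassified and go to neuropathological review.
6. We will summarize disease duration by type using medians and interquartile ranges, subdivided by PRNP codon 129 genotype where it is known.

The report will state the antibody, digestion conditions and brain region alongside the assigned types.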